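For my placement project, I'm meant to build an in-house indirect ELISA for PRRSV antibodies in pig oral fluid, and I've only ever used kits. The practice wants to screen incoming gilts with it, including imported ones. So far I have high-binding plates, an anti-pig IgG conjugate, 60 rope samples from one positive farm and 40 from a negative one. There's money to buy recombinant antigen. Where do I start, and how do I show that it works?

Start by testing all 100 samples with a commercial oral fluid ELISA as your reference, since farm status doesn't guarantee each rope's status.

1. Buy nucleocapsid protein from both PRRSV-1 and PRRSV-2, since imported gilts could carry either.
2. Clarify the fluids, freeze aliquots, and make negative, weak positive and strong positive pools for every plate.
3. Coat at 0.5 to 4 µg/mL in carbonate buffer, pH 9.6, overnight at 4°C. Block with 1% casein, and include uncoated wells for background.
4. Checkerboard antigen against fluid (neat to 1:4, as antibody is scarce) and conjugate (1:5,000 to 1:40,000). Try two hours for samples and one for conjugate, washing with PBS-Tween. Assuming HRP, develop with TMB.
5. Fix the conditions giving the best separation, calculate sample-to-positive ratios, and choose a cutoff by ROC analysis.
6. Measure sensitivity and specificity on independent samples from several farms, covering both species. Aim for CVs below 10% within plates and 15% between days.

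Your current set only shows feasibility: even 40 correct negatives out of 40 gives a lower confidence limit of about 91% for specificity. Ask a reference lab for more, and keep gilt decisions on the kit meanwhile.

Vaccination and feed containing porcine plasma can both give positives. Antibody also misses recent infection, so pair it with PCR and retest before gilts leave quarantine.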